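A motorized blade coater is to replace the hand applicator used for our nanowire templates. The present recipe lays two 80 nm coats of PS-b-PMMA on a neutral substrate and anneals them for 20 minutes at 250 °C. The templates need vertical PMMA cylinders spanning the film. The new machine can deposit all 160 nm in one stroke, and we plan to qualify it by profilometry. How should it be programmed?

**Setting up the template program**

1. Keep two strokes of 80 nm each. In this system, two coats give vertical cylinders throughout, but one 160 nm coat gives randomly oriented cylinders. Both films would pass profilometry.
2. Start with 1–3 wt% polymer in toluene, a blade speed of 15–35 mm/s and a gap near 50 µm. Tune within these workable conditions to obtain 80 nm of dry film.
3. Dry the first coat, apply the second and measure again. Toluene can redissolve the lower layer, so confirm that it remains largely intact and that the total reaches 160 nm.
4. Retain the existing anneal, but do not count on it to rescue a single-stroke film. The orientation difference is still there after 20 minutes at 250 °C.
5. Examine a cross-section from the first batch, since a step height says nothing about whether cylinders span the film.
6. Record the coat count as a requirement, so that nobody removes a stroke to save time. Save and lock the program at two 80 nm coats.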